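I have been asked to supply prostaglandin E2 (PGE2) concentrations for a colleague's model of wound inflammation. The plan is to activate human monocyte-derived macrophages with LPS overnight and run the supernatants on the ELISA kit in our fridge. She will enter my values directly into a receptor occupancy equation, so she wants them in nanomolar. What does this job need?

Her equation needs true concentrations, so a convincing rise won't be enough. A PGE2 ELISA can read notably higher than LC-MS/MS. That is established for one kit on mouse marrow-derived macrophages given Pam3CSK4 for 24 hours, and labs don't all get the same result. For my human cells, I'll have to find out.

Could I just show that indomethacin removes the signal? No, because related prostaglandins would disappear too. That supernatant will make a good background for a spike, though.

So I'll snap-freeze paired aliquots of four activated supernatants, plus the activated, indomethacin-treated one with and without verified PGE2 near my expected level. Both methods get everything. I'll ask the facility to add 2.1–2.9 ng of PGE2-d4 per mL before extraction, resolve PGE2 from PGD2, and quantify the ratio to PGE2-d4 against standards in that run.

LC-MS/MS hasn't been proven more accurate for this, so both must recover the spike. Whichever misses gets recalibrated with verified PGE2 in my medium and rerun. After that, agreement on the samples lets me use our kit. If the kit is consistently higher, she gets the LC-MS/MS values.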